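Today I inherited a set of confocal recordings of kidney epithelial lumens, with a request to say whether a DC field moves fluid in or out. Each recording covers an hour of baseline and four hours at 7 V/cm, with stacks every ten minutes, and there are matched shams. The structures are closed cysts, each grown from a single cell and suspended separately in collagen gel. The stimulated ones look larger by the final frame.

Can I take the sign of the volume change at face value? It becomes unreliable when a lumen sits under a dome joined to a monolayer. The field makes that sheet migrate, and the dome can collapse even while fluid is being transported inward. Migration then has to be stalled before volume says anything about direction.

These are separate cysts in gel. They have no surrounding sheet and no rim for one to pull on, so that problem does not arise. A migration inhibitor would only add a drug that might alter transport.

I will do the ordinary analysis. I will segment each lumen, divide its volume at every time point by its mean baseline volume, and compare the stimulated curves with the shams. I will also look through the images for ruptures and report those, because a sudden loss of volume from bursting is not outward transport.

If the stimulated cysts gain more volume than the shams, I will report net fluid movement into the lumen. The recordings I already have are enough to answer the question.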